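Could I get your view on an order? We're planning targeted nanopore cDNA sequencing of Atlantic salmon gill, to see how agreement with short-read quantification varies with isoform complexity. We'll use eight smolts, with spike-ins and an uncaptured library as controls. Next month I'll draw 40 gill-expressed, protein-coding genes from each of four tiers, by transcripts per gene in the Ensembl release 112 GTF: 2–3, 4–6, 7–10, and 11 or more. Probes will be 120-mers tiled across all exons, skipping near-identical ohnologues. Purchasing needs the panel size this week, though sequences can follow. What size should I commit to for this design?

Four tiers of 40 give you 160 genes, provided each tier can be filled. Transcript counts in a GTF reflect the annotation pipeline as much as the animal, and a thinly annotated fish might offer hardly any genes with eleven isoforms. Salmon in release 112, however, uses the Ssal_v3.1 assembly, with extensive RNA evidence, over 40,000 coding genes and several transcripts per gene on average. Your top tier, though, depends on the maximum, and an average of several says nothing about that. A tail running to thirty and one cut off by the pipeline could have much the same mean. Since you would be fixing the order a month before drawing the genes, you need to know now which you have.

No argument from genome size or RNA evidence can settle it. It has to be measured, and the little experimental evidence available indicates that no gene exceeds ten transcripts. This looks like a technical ceiling, though the cause has not been established. You should expect the 11-or-more tier to be empty, and genes listed with ten may really have more.

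I would redefine the tiers as 2–3, 4–6, 7–9 and 10, reporting the last as a separate category meaning "at least ten". Before sending a number, tabulate every transcript count in the full GTF to confirm the ceiling, then see how many genes per tier survive the expression and ohnologue filters. Order 40 for each tier that can supply them and the available number for any that cannot, with spike-in probes on top.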